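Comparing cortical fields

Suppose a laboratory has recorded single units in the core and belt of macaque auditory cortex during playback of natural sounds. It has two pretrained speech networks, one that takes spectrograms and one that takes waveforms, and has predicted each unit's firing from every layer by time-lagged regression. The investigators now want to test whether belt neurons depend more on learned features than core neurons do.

The comparison rests on a training benefit for each field, so the most consequential choice is the untrained reference. Permuting the trained weights looks fair because it keeps their distribution. However, it can destroy information that the small, full-rank matrices of a default initialization usually pass on, probably because the larger trained weights saturate units once scrambled. If that loss matters more in one field, it will look like a regional difference in learning.

1. Create each architecture afresh with its default initialization, using several seeds. Load neither trained weights nor normalization statistics, and leave fixed preprocessing unchanged.

2. Predict firing directly from each network's input, using the same regression and lags.

3. Fit a strong spectrogram baseline, chosen on validation data. Include a cochleagram and a log-mel spectrogram among the candidates, since uncompressed amplitudes set the bar too low.

4. Confirm that early untrained layers score about as well as their own input. A large deficit calls for a search for saturated or silent units. A network fed waveforms or an inferior spectrogram may legitimately trail the best spectrogram baseline.

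5. For each neuron, subtract the mean re-initialized score from the trained score on held-out sounds. Compare these benefits between fields, showing the spectrogram baseline alongside. Expect a much larger benefit for the waveform network, which probably also earns credit for learning something like a spectrogram.

6. Split any existing shuffled result as trained − shuffled = (trained − re-initialized) + (re-initialized − shuffled). Only the first term belongs in the regional test. The second reflects the choice of control.

Direct evidence for the shuffling penalty is limited to one architecture. Its size depends on the stimuli and may vary with activation functions and normalization, so measure it in your own recordings. If the two controls score alike, either supports the same conclusion.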